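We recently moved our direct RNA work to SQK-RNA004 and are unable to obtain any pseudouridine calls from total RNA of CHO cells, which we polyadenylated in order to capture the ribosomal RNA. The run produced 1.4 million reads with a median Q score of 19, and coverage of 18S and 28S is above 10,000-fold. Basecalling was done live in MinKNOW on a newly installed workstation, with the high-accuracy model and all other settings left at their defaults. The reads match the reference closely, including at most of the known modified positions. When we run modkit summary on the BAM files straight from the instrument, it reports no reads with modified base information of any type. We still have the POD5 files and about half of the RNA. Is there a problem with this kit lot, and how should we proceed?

The kit lot is very unlikely to be at fault. Modified base calling is off by default in MinKNOW, and your modkit result fits that: the BAM files lack the MM and ML tags that store the calls. Even unmodified RNA would carry these tags if a modification model had run. You can recover the calls from the POD5 files, so keep the remaining RNA frozen.

To confirm, check the run report for the modified base setting, or inspect a few records with samtools view. Then rebasecall one POD5 file with a current Dorado release:

dorado basecaller sup,pseU test.pod5 --reference rRNA.fa > test.bam

Model names vary by release, and newer ones combine pseudouridine with 2′-O-methyluridine, so check dorado download --list if that name is rejected. The high-accuracy model with its matching modification model is a faster alternative if GPU time is limited. Once modkit summary shows code 17802, which denotes pseudouridine, process the full set, sort and index the BAM, and run modkit pileup. Raise its maximum depth setting if you want every read counted, although a subset giving 1,000-fold coverage is ample for rRNA.

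Mammalian rRNA carries roughly 100 pseudouridines, and many should appear highly modified. Map the known human or mouse positions onto your hamster reference by alignment, because the numbering differs. The close match to the reference is not evidence of absence, as the U-to-C miscall typical of RNA002 is often weak with RNA004, even at fully modified sites. This may not hold everywhere, so compare mismatches with Dorado's calls at your known positions. Treat calls beside other modifications cautiously, and use an unmodified in vitro transcript as a control if you intend to report new sites or precise percentages.

If the tags are present after basecalling but disappear later, the usual cause is conversion to FASTQ for alignment, which aligning within Dorado avoids. For future runs, enable the pseudouridine model during MinKNOW setup and continue saving POD5 files.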